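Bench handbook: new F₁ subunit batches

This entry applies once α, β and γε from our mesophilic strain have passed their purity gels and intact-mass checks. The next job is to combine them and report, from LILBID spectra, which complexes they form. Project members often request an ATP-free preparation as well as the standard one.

1. Test ATP, ADP, ATPγS, AMP-PNP and a nucleotide-free blank side by side. Never swap analogues untested, because AMP-PNP can give only two αβ pairs where ADP and ATPγS give three. Experience elsewhere is inconsistent, so verify this with our strain.

2. Hold α, β and γε (3:3:1) at 4 °C for one hour with 2 mM MgCl₂ and 2 mM nucleotide. Matching conditions isolates the ligand's effect.

3. Tabulate tagged masses for γε plus one, two and three pairs at charges one to five. Include ε-free forms, because ε is readily lost.

4. Desorb gently from ammonium acetate containing nucleotide and magnesium, since their removal dissociates complexes.

5. Report each tube's largest complex, because dimers do not prove completion. Record the ring as undetected only if ATP gives it at unchanged settings.

6. Follow up absences by size exclusion, which can preserve weak complexes, and with δ, which seems to recognise only full rings.

7. Assay against cell-made enzyme, because correctly sized material may be a hundredfold less active or worse.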